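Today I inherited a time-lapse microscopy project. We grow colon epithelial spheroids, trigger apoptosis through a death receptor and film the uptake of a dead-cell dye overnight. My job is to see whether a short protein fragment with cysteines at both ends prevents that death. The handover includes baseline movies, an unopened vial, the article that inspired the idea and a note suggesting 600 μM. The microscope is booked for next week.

My instinct is to load the chambers and start filming, but I do not yet know that this vial holds the article's compound. Authors often print only the residues of a capped peptide, and an order for those residues normally arrives uncapped. With cysteines at the ends, that can turn protection into severe injury. The camera would record it as more dying spheroids.

So the paperwork comes first. I will set the certificate beside the article's methods and look for Ac- and -NH2. If I see H- and -OH, my working prediction is damage without rescue at 600 μM. Better purification would not change that prediction. I will order acetylated, amidated peptide and a serine-substituted control with the same caps.

My first booking goes to peptide without any trigger, spanning roughly 10–600 μM, with capped and uncapped forms in neighboring chambers. Medium, seeding density and duration must match the real run. From endpoint ATP, I will compute viability as 100 × (treated − blank)/(untreated − blank) and discard doses below about 90%. I need my own curve because the warning rests on a bare observation, with no known threshold or indication of which end matters. It is also unestablished for internal-only cysteines, rings or intact proteins. Peroxide is one possible cause, which I can probe by adding catalase.

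Before the protection run, the capped peptide gets 30 minutes at 37°C with at least one dithiothreitol per disulfide. Ellman's assay, allowing for the reductant's contribution, will tell me whether that was enough. Every control chamber gets the same residual reductant.

Peptide and trigger then go in together. The serine control asks whether protection needs thiols, though it cannot vouch for the parent's safety. I will finish each movie with an ATP measurement, since an unstained spheroid with depleted ATP may just be dying late.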